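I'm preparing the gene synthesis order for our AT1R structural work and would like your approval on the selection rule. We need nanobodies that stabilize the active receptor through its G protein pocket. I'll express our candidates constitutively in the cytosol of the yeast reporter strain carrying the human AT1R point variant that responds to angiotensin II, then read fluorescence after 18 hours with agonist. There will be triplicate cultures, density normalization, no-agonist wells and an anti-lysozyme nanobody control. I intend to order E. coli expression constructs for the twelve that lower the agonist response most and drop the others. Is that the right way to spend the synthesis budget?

The natural expectation is that a nanobody occupying the G protein pocket competes with the G protein and lowers the reporter signal. That is reasonable for a fixed population of receptors exposed to excess nanobody. Here, however, the nanobody is present while receptors are being made, and fluorescence accumulates over 18 hours.

Could a desired binder raise the signal instead? Human GPCRs often fold and traffic inefficiently in yeast, and the need for a responsive AT1R variant suggests that functional receptor may be limiting. A cytosolic nanobody can reach the receptor's intracellular face during biosynthesis, potentially stabilizing it and increasing the amount at the surface. Active-state stabilization can also increase agonist affinity. Because binding is reversible and the pheromone pathway amplifies its input, the added receptor activity could outweigh partial competition. A true pocket binder might therefore increase the response or leave it unchanged.

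A tight, abundant binder could still suppress signaling, but so could a nanobody that stabilizes the inactive state or traps the receptor inside the cell. Strong suppression consequently does not identify the wanted conformation. Triplicates and density normalization handle noise and growth differences, while the anti-lysozyme control covers the general burden of expression. None of them reveals receptor-specific stabilization, and no-agonist wells may miss it if basal signaling is low.

The selection rule should not be approved as written. There is a substantial risk that it discards the best candidates, although whether enhancement will actually dominate in this strain is uncertain.

Keep candidates that reproducibly shift the response in either direction, along with neutral ones until binding is known. Before ordering, use the existing clones in a small display or lysate binding assay to compare agonist-bound with antagonist-bound AT1R, and spend the twelve constructs on those with the strongest preference for the agonist-bound receptor.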